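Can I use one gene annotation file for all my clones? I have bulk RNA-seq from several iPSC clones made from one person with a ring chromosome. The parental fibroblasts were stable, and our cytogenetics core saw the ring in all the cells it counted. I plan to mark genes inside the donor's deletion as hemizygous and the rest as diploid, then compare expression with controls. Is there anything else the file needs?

Data like yours come from cultures that have each copied the ring through many divisions. Exchanges between sister chromatids can create tangled or double-centromere rings, which break or get lost. Clones can thus differ by large segments while all still showing rings, and stable fibroblasts are no protection.

You need one file per clone, built from a SNP array on the same harvest as its RNA. Compare with the donor, calibrate against known regions, and convert log2 ratios using C = 2 × 2^L. Assign one or two copies only within noise, keep intermediate values continuous, and list gains apart. Two copies with chromosome-wide homozygosity point to ring loss and duplication of the normal homologue.

If you saved no matching DNA, call your labels provisional. You can look for runs of low expression with allelic imbalance at donor-heterozygous SNPs. When a fraction f of cells has lost a segment, expect a ring allele fraction of (1 − f)/(2 − f). This fallback is unvalidated, so check it on a fresh paired harvest. Never test dosage effects using labels inferred from expression levels.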